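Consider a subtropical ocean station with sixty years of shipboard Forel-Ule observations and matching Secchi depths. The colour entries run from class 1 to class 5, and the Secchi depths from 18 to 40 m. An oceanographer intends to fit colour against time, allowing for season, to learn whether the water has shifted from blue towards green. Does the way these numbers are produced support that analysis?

Begin with the observation. Someone compares the sea with a row of standards and writes down the closest match. The standards come in two sets, Forel for classes 1-11 and Ule for classes 12-21.

Let C be the class that would be chosen with both sets available, and R the class recorded. With both in use, R = C. With the Forel set alone, R = C still holds when C is 11 or less, because the best match is present. When C is 12 or more, it cannot be recorded correctly.

It follows that a change in the sets used can matter only for water belonging in the upper classes. For such water, taking up the Ule set could look like browning, although every earlier entry would pass a range check.

This gives the usual test. Remove off-scale values, use Secchi depth to pick out turbid samples (2 m or less works in coastal water), and count by year and programme how many reach class 12. Then find when high classes become consistent. Long gaps despite many turbid samples do occur, on thin evidence from coastal monitoring. They do not prove that a set was unused, because greener water could leave the same pattern. One then seeks equipment records and, if those settle nothing, treats the trend as unresolved, analysing clarity or showing colour with and without the suspect years.

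Now insert this station's values. The smallest Secchi depth is 18 m, so there are no turbid samples and the count cannot tell us which sets were aboard. We do not need to know. The highest class is 5, well short of the end of the Forel set. Observers had greener standards available and never chose them, so adding brown ones would not have altered any match. Here R = C under either equipment history.

The absence of high classes is just what this clear water should produce. The oceanographer should keep all sixty years and fit the planned trend.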